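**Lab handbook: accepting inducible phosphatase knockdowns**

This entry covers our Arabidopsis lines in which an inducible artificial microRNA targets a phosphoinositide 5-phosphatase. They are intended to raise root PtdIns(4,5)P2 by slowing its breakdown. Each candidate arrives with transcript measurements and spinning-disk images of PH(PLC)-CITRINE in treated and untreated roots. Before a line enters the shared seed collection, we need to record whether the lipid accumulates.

1. **Send every candidate for lipid analysis.** PH(PLC) can miss even massive kinase-driven accumulation in roots and may stay unchanged when a phosphatase is lost. An unmoved sensor never justifies rejection.
2. **Include the parent and mock treatments.** These expose inducer effects and leakiness. Use at least three replicates of three six-day-old seedlings.
3. **Label for about 20 hours with 10 µCi of ³²P-orthophosphate per sample.** Extraction, thin-layer chromatography and phosphorimaging then measure lipids independently of sensor binding.
4. **Normalize PtdInsP2 and PtdInsP to total labeled phospholipid.** This corrects for uptake and loading.
5. **Accept reproducible induced/mock rises in PtdInsP2 and PtdInsP2/PtdInsP that exceed the parent's.** Require parent-like mock levels so that uninduced plants are valid controls.
6. **Treat negative extracts cautiously.** Whole seedlings dilute changes confined to one tissue.
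7. **Use PH(FAPP1) only as support.** Its loss from the plasma membrane indicates PtdIns4P depletion. That accompanies strong kinase activity but is not established for knockdowns, so check it against your extracts.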